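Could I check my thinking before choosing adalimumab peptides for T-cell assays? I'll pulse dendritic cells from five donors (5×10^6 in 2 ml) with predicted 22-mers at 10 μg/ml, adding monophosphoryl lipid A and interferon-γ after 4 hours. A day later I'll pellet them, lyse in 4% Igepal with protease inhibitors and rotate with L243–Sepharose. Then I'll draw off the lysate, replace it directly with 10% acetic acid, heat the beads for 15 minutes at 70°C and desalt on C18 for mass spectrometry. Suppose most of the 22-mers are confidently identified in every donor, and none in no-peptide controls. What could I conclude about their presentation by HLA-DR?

HLA immunopurification was developed for cells' naturally processed ligands. It relies on free peptide being scarce and on extensive washing, so that the eluate contains mainly what occupied the groove. Here, synthetic peptide is abundant, and neither the cells nor the beads are washed.

Would carryover be large enough to matter? If each 22-mer is at 10 μg/ml, the input is roughly 8 nmol. Retaining about 1% with the pellet, then a few percent of the lysate with the beads, leaves picomoles, whereas mass spectrometry detects femtomoles. Even extensive degradation could leave plenty, and adsorption to Sepharose would add more. No-peptide controls cannot reveal this because they lack the contaminating material.

The result would therefore not establish HLA-DR presentation. Promiscuous binding is possible, especially for predicted binders, but recovering most intact 22-mers from every donor is more readily explained by carryover. Wash the cells, then wash the beads with detergent, high-salt and detergent-free buffers, which also removes Igepal that would impair the analysis. Process pulsed cells with isotype-control beads, and spike peptide into unpulsed lysate. Prioritise peptides enriched over both controls, particularly those forming nested, trimmed sets consistent with each donor's DR alleles.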